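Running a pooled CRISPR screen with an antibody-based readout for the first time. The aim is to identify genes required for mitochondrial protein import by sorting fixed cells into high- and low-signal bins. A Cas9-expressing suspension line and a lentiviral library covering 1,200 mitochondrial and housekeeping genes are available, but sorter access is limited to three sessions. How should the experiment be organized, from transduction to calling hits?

Use one session as a pilot and two for independent replicates. First confirm that your signal reports import, since total staining may miss mislocalized precursor.

- In the pilot, check separation using TOMM40 or TIMM23 guides against nontargeting controls, and test DNA recovery after fixation.
- Transduce at an MOI of 0.3, select, and maintain 1,000 cells per guide (about 20 million starting cells for 6,000 guides).
- Fix around day 7, before essential knockouts disappear, and save an unsorted sample.
- Sort the top and bottom 15%, normalized to an import-independent mitochondrial stain, collecting 300 to 500 cells per guide per bin.
- Reverse crosslinks overnight at 65°C with proteinase K and amplify all the DNA.

Compare bins with MAGeCK, requiring multiple concordant guides. Retest hits individually with TMRE to identify indirect effects through membrane potential.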